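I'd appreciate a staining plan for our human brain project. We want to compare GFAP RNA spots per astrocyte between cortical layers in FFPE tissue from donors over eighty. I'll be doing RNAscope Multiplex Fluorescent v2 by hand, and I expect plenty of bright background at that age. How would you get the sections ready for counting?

Save photobleaching until AMP3 is finished, just before any HRP reagent or dye. Doing it before hybridization is tempting but harms staining, although that hasn't been rigorously documented. Use 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS for 30 minutes over a white lightbox, then wash thoroughly.

This timing works for automated kidney tumor staining, but I can't promise it for hand-stained cortex. Pilot POLR2A and dapB on adjacent bleached and unbleached sections at matching settings. Proceed if background drops, dapB is clean and dapB-subtracted POLR2A counts are maintained.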